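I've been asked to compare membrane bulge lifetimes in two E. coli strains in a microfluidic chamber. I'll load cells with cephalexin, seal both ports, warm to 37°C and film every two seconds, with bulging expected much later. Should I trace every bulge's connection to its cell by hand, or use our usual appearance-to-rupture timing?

A fragile protrusion in a fluidic device makes me think of things being washed off their supports and measured anyway. Under perfusion, bulges can come away, stop growing and persist, which probably helps explain why even gentle flow lengthens lifetimes. That would call for separate detachment scores and a flow-only control.

But it takes liquid moving past an existing bulge. My ports will be sealed before any bulge forms, so there is no perfusion to pull on either strain.

I'll use the usual timing. The clock starts when the radius passes 0.2 μm and stops at rupture. I'll censor bulges that outlast the movie and compare the strains using bootstrap intervals.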